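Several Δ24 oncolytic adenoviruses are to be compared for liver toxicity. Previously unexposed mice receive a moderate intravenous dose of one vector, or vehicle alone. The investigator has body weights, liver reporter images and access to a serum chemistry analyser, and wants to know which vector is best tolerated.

Serum enzymes reflect recent leakage minus clearance, so a bleed reveals only recent injury. Here, leakage has two sources.

First, incoming capsids can damage Kupffer cells, the liver's macrophages, within an hour. The accompanying enzyme rise can be visible at 12 hours and gone by 48. Second, viral gene expression builds over days and is linked to later, sometimes severe, injury. Roughly:

Level(t) = baseline + early contribution(t) + late contribution(t).

Vehicle controls supply the baseline, leaving two unknowns. One measurement cannot determine both, and reporter brightness does not reliably predict either.

It follows that every group must be bled at about 12 hours and again at 48–72 hours. Measure ALT and AST for hepatocyte injury, and LDH as a nonspecific sign of Kupffer cell death. At each time, use one-way ANOVA with Dunnett's test against vehicle. Normal values at just one time cannot establish safety.

Some vectors show only the early contribution in BALB/c mice, but evidence is thin and laboratories disagree. Check your vector, dose and strain by piloting 6, 12, 24, 48 and 72 hours.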